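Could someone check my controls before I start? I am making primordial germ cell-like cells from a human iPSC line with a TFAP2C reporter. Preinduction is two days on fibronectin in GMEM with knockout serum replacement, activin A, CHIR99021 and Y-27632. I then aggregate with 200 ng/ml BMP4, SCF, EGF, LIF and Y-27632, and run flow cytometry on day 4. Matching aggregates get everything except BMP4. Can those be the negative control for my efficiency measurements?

The usual approach is to induce with a high BMP4 dose and call the BMP4-free aggregates negative, and its flaw is that it overlooks any BMP4 given earlier. When preinduction combines BMP4 with a WNT agonist, as in white rhinoceros protocols, some lines form germ cell-like cells best with nothing further. Zero then has to be tested as a working dose and cannot define background.

Your preinduction has the WNT agonist, CHIR99021, but contains no BMP4. Activin A and CHIR99021 make the cells competent to respond, and the first added BMP arrives at aggregation. Aggregates denied it should produce few or no germ cell-like cells, so your control is appropriate.

Go ahead with 200 ng/ml. Gate on live single cells, set the reporter boundary using the matching BMP4-free aggregates, and apply it unchanged to the induced samples. Report both the percentage and the positive cells per aggregate. As with any new line, confirm that the sorted population expresses SOX17, POU5F1 and NANOS3 and has turned down SOX2.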